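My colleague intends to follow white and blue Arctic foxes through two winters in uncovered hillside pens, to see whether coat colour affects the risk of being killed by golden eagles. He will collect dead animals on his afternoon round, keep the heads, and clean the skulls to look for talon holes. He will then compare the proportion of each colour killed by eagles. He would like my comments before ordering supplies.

Keeping only the heads would throw away evidence he needs. Among captive Arctic foxes killed by golden eagles, some are punctured across the back of the neck and shoulders while the skull escapes. He would score those as other deaths, and could understate the losses in both colours.

He should keep everything he finds and patrol more often, since a fox can be mostly eaten in some four hours. Before cleaning any skull, he should note whether the jaws are closed, ease them open and set aside any feathers for identification. Some eagle victims have them there even when very little carcass remains. He should then peel back the skin over the nape and shoulders and look for punctures with damaged tissue around them.

Feathers are a clue to pursue, as a scavenging bird may have left them. His verdicts should rest on wounds, tracks and photographs, and a stripped carcass with no marks should stay unassigned unless other evidence explains it. I recommend that he order whole-carcass bags and pen cameras, and examine both colours this way.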